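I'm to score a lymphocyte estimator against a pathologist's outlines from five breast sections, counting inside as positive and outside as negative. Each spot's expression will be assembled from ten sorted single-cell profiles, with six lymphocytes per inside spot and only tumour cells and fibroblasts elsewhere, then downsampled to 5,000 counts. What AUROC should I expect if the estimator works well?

My negatives are everything that a person left unmarked. That arrangement punishes a good detector whenever real targets lie outside the marks, because finding them counts against it. On actual tissue, a pathologist can pass over a whole infiltrate, and I'd want the disagreements regraded blind, among outlined and random spots.

But the penalty needs lymphocytes in the outside spots, and mine will contain none. The outlines dictate which cells go into the mixtures, so whatever was overlooked on the original slides never enters the expression data. The labels are true by construction.

With 60% lymphocytes against zero, I expect a good estimator to approach an AUROC of 1. I'll use the labels as given and count high estimates outside the outlines as real errors.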